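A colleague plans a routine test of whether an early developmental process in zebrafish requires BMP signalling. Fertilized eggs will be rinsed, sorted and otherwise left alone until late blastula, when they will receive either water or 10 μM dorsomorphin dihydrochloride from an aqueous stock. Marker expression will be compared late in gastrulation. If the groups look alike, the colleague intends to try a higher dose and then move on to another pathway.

The dose, timing and vehicle are suitable, but the embryos should be dechorionated first. Leaving them alone is tempting because they are delicate and small molecules are expected to reach them anyway. Yet the moderate dorsalization this treatment produces without chorions is greatly diminished with them on. Although that shortfall is less well established than the drug's activity, it makes two similar-looking groups a poor reason to abandon BMP.

The revised plan should remove the chorions from both groups with identical handling. From late blastula, one group receives 1 μL of 10 mM stock per millilitre of medium, and the other receives the same volume of water. Samples fixed at 85% epiboly should confirm that the drug extends strong aldh1a2 expression ventrally and abolishes the ventral domain of cyp26a1. The process of interest can then be judged in their siblings.

The fallback also needs changing. After a weak response in intact embryos, the next experiment should be the same 10 μM treatment with the chorions removed.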